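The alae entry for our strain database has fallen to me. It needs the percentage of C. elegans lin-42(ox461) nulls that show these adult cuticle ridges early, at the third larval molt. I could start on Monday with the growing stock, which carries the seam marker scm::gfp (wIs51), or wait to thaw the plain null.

Starting Monday would put a figure near zero in the database for a defect that essentially every plain ox461 null has. The wIs51 marker itself nearly eliminates their early alae. Seeing the usual 16 or so seam cells per side wouldn't reassure me, since that count stays normal.

Nulls marked with elt-5::his-24::mCherry (gaIs233) keep the full frequency, but I don't need fluorescence. I'll thaw the plain stock, grow it well fed at 20°C, stage by vulval invagination, and score at least 20 larvae by differential interference contrast.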